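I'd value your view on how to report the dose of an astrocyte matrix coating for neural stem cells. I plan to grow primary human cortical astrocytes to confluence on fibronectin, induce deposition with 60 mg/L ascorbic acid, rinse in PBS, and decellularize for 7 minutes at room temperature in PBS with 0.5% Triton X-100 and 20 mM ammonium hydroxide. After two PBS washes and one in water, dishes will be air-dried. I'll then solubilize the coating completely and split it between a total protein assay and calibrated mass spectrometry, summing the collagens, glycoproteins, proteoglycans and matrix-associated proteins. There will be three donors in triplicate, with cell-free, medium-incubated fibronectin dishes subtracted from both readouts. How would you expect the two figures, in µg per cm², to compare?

The two figures would agree only if nearly all the protein left on the dish were extracellular matrix. Triton and ammonium hydroxide dissolve membranes and release soluble proteins, but seven minutes without nuclease, followed by gentle washes, is likely to leave chromatin and cytoskeleton behind. Astrocytes are rich in vimentin and GFAP filaments, which resist Triton, and released histones and actin can stick to the matrix. Drying then retains whatever remains.

This matters because a confluent monolayer contains far more cellular protein than deposited matrix. As a rough illustration, 30 µg/cm² of cellular protein removed with 90% efficiency leaves 3 µg/cm², against perhaps 1 µg/cm² of matrix. The cell-free dishes correct for fibronectin and adsorbed medium proteins, but contain no cell debris. Protein assays can also under-read collagen, although probably by too little to offset this residue.

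Total protein should therefore clearly exceed the summed matrix proteins, plausibly by severalfold, with the exact gap requiring measurement. The dose is best reported as total decellularized coating protein per cm², alongside the mass spectrometry matrix figure and its fraction of all quantified protein. Quantifying histones, vimentin, GFAP and actin in the same runs would show how much of the gap is cellular.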